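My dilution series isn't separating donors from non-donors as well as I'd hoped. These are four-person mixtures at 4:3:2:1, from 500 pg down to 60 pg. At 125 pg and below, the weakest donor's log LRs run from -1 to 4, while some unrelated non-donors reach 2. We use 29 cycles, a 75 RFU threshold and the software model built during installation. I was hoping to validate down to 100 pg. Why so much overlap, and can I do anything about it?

The overlap is mostly what you should expect from so little DNA. Your weakest donor supplies a tenth of the total, so 125 pg gives them 12.5 pg, about two cells' worth. Many of their alleles drop out, and the rest are often masked by the other donors or stutter.

The non-donors may be fine too. A calibrated system should give an LR of 100 or more in no more than about 1% of unrelated comparisons, and usually far fewer. Run at least 1,000 random profiles against each mixture and check that rate first.

Two things could be costing you separation. The likelier is the 75 RFU threshold, so look below it for the weak donor's unshared alleles. If many stand clear of the noise, derive dye-specific thresholds from your blanks and low-template samples, commonly mean noise plus ten standard deviations, and reanalyse the existing files. The other is the installation model, particularly if it lacked low-template data or you see too many high non-donor LRs. Rebuild it from your own single-source dilutions, reaching about 10 pg, at the threshold you intend to use. Check your stock quantitation too, and test any changes on mixtures you didn't use for tuning.

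If the alleles are simply absent, replicate amplifications interpreted jointly can help, provided your software supports that and there is spare extract. I'd leave 30 cycles or a longer injection until last, because both raise artefacts, need a new model and cannot recover molecules that never reached the tube.

You can still validate to 100 pg, since validation needs to show that weak contributors get appropriately weak LRs. Run several donor combinations in triplicate at 125, 100 and 60 pg, plot log LR against each donor's own template, and use the non-donor results to set an uninformative range. If non-donor rates remain excessive, set a higher limit for four-person mixtures or interpret only their stronger components.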